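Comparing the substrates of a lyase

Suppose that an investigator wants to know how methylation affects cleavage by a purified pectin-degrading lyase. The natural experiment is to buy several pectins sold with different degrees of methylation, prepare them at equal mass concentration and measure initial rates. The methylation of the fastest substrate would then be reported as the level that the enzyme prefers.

Each rate arises from a whole manufactured product, with its own size distribution and composition, at one point on a saturation curve. Many of the lyases in a given organism may act faster on smaller pectins, presumably owing to their shorter chains, and size can outweigh methylation. Furthermore, a pectate lyase's Km may vary over tenfold among pectins while Vmax varies under twofold, so a strong preference fades as concentration rises.

Begin by measuring methylation, size, galacturonic acid and acetylation. Sonicate part of a methylated pectin, confirming reduced size and unchanged methylation. Compare it with its parent and polygalacturonic acid at 0.1 and 2 mg/mL to learn whether either effect concerns this enzyme.

To disentangle the properties, assay roughly fifteen pectins and regress activity on the four standardized measurements plus methylation squared. Size and methylation must not be strongly correlated. Also collect curves from 0.01 to 2 mg/mL on large pectins near 0, 55 and 80% methylation, reporting only Vmax/Km where saturation is not reached. The investigator should declare a preference only if regression and curves agree, and give its concentration range.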